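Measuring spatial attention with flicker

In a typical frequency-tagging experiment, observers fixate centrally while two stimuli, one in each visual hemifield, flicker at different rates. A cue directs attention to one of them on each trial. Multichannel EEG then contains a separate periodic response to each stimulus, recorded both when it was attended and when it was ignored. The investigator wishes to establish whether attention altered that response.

Locating a response and locating its modulation are separate problems. The response usually peaks contralateral to the stimulus, yet the attention effect can be ipsilateral. Analysing only the strongest electrodes may therefore miss it. Choosing them from pooled conditions removes circularity but still assumes that attention multiplies a fixed scalp pattern.

The remedy is a cluster-based permutation test across the whole scalp. For each stimulus, form every observer's attended minus unattended map. Calculate a paired t-value at each electrode, retain those with p < .05, and add together adjacent values sharing a sign. Repeat this at least 1,000 times with the signs of observers' entire maps randomly reversed, recording the largest absolute sum each time. An observed cluster is significant if its absolute sum exceeds the 95th percentile of these maxima, subject to correction for multiple tags and measures.

Evidence for ipsilateral effects is sparse, and contralateral gain also occurs. Plot both conditions beside their difference, which should resemble the response if attention acts by pure gain. Clusters establish neither exact boundaries nor cortical sources.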